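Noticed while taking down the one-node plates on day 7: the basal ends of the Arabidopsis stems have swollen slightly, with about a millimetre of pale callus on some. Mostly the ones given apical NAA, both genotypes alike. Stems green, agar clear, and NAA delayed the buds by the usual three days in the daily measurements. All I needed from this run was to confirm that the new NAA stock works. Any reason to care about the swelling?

No, slight swelling and a little pale callus at the basal cut are normal after a week on plates. Auxin applied at the apical end is transported down the stem and accumulates at the base, where it encourages the wounded tissue to divide. That is why it shows mostly on the NAA plates, and wounding plus the stem's own auxin can account for a little on the untreated ones.

Green stems and clear agar give no reason to suspect toxicity or contamination, and both genotypes behaved alike. Most importantly, the buds showed the usual three day delay, which is the test the stock had to pass.

The new stock is fine to use at the same concentration, and the run doesn't need repeating. A line in the notebook with the stock date, the delay and the slight basal callus on day 7 is enough, and the plates can go.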